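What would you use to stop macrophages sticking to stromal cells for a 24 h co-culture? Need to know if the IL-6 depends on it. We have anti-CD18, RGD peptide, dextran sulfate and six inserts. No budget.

I'd use the inserts, provided they're 0.4 µm. They're the only option you have that reliably prevents contact for 24 hours. Anti-CD18 leaves other adhesion routes such as VLA-4 working, RGD can detach the stromal layer, and dextran sulfate binds scavenger receptors and can alter cytokine output itself.

Use three inserts in each of two independent experiments, or two each for three macrophage donors. Grow the stroma in the bottom well and put the macrophages above. For a 24-well plate, start with about 50,000 of each, with 600 µL below and 100 µL above, or keep your established ratio. Alongside, run direct co-culture and each cell type alone in ordinary wells, matching cell numbers and total volume. Pool both compartments at harvest before measuring IL-6.

If separation brings IL-6 down to about the sum of the monocultures, the increase needs contact or close proximity. If it stays near the direct co-culture level, soluble factors are sufficient, and an intermediate result suggests both contribute. Inserts also dilute short-range signals, so a drop doesn't prove that adhesion itself is responsible.

That's where anti-CD18 helps, as long as it's a blocking clone and azide-free. Preincubate the macrophages at 10 to 20 µg/mL for 30 minutes and leave it in the direct co-culture. Include antibody-treated macrophages alone and a matched isotype, borrowed if necessary. Gently wash a spare well and count the remaining macrophages, because unchanged IL-6 tells you little if they still stuck.

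If the inserts are unsuitable or run out, transfer 24-hour conditioned medium in both directions at about 50%. It costs almost nothing and also suggests which cell is responding, though it misses ongoing crosstalk. Measure the IL-6 already in that medium so you can subtract it.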